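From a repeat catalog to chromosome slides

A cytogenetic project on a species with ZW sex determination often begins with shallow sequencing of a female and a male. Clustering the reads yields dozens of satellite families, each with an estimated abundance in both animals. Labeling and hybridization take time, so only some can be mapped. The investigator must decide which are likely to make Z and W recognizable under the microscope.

Divide the probe budget in two, and fill at least half without considering sex bias. To see why, write the female/male ratio in terms of a family's autosomal amount, A, and its amounts on the sex chromosomes:

R ≈ (A_female + Z + W) / (A_male + 2Z)

When A is fifty times Z, a fivefold enrichment on W gives just 1.08. A family lying on different arms of Z and W may show no bias whatever. Conversely, the highest ratio in the catalog can reflect an autosomal cluster that happens to be larger in the sequenced female. Such differences can span megabases, so demanding a large absolute excess offers no protection.

1. Normalize abundances to library size and calculate R.
2. Start the reserved share with families found on sex chromosomes in related species.
3. Add families sharing a RepeatExplorer supercluster with ribosomal DNA, particularly when silver staining shows a nucleolar organizer on the suspected sex pair.
4. Complete this share with clearly tandem families of high and moderate abundance, the latter around 0.1–0.25% of the genome. The largest families may be diagnostic, dispersed or present at every centromere, so test the top few.
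5. Assign the other places to families with R ≥ 2, no male reads or R < 0.75, beginning with the most abundant in each direction. Retain those in the first two categories even below 0.02%. Their counts are noisy, but they can provide W-exclusive probes.
6. Hybridize several animals per sex, ideally including those sequenced. Record arm, position, number of sites and intensity. Orient shared signals with two-color FISH, and confirm consistency, since Z sites also vary.

The proportions are working guides drawn from few species, and the advice on rare families rests on one with a highly differentiated W. A barely differentiated pair may have no diagnostic satellite.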